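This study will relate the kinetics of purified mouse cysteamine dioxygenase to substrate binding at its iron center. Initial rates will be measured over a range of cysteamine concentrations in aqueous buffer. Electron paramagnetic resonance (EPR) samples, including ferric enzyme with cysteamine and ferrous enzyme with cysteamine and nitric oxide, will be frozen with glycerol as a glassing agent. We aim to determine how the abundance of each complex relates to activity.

Every spectrum will be paired with rates measured at the same final glycerol concentration. Glycerol activates this reaction, with 55% giving about sevenfold faster turnover well below KM and about 2.5-fold faster turnover at saturation. Pairing glassed samples with plain-buffer kinetics would therefore compare enzyme at quite different levels of activity.

First, we will calculate each sample's glycerol content by multiplying the volume of each component by its glycerol percentage, summing, and dividing by the final volume. Enzyme stock will be included, and the result will accompany every rate and spectrum.

Second, we will measure initial hypotaurine formation in triplicate at 0%, the glassing concentration and 55% (v/v), in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. Product will be quantified by capillary electrophoresis with mass spectrometry. Each level will have its own enzyme-free blanks and matching standards.

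Third, we will fit v = Vmax[S]/(KM + [S]) separately at each level. We expect catalytic efficiency to be roughly doubled at 25% and about fivefold higher at 40%, so levels will not be pooled. Sucrose, PEG-200 and bovine serum albumin inhibit and will not serve as replacements.

Fourth, we will assess binding from the ferrous samples. The fraction that holds both cysteamine and nitric oxide grows with activity as glycerol is added, perhaps through a shift toward productive binding by sulfur and nitrogen together. The inactive ferric cysteamine complex gives the same EPR signal at glycerol levels that accelerate catalysis, so its constancy will not count as evidence against activation.

Finally, any extension to another substrate, or above 55%, will require its own rate check. The primary analysis will compare ferrous complex abundance with turnover at each matched level, using 55% glycerol as the high-activity condition.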